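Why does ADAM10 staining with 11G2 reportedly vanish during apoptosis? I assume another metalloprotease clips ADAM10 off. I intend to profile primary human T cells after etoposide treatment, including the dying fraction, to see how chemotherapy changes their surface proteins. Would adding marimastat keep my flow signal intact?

The effect is known in staurosporine-treated CEM leukemia cells, where apoptosis almost wipes out 11G2 staining while ADAM10-dependent CD43 shedding climbs. Metalloprotease cleavage is not responsible, and neither marimastat nor GM6001 saves the signal.

The actual reason is unsettled. Exposed phosphatidylserine may pull the disintegrin domain, which 11G2 recognizes, against the membrane. Alternatively, ADAM10 may act early and then be internalized or released in vesicles.

Since your cells and drug differ, first compare 11G2 on annexin V-positive and annexin V-negative cells that exclude viability dye. If staining holds, keep your antibody.

If it drops, you need evidence independent of that epitope before claiming protein loss. Stain parallel aliquots of intact, unfixed cells with 11G2 and a knockout-validated antibody to a different extracellular domain. For each, divide the background-corrected apoptotic signal by the background-corrected live signal. A decline with 11G2 alone favors masking, so try the other antibody in your panel. If both decline, sort intact cells by annexin V, surface-biotinylate equal numbers on ice and blot the streptavidin pull-down, reporting loss only if mature ADAM10 falls there too.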